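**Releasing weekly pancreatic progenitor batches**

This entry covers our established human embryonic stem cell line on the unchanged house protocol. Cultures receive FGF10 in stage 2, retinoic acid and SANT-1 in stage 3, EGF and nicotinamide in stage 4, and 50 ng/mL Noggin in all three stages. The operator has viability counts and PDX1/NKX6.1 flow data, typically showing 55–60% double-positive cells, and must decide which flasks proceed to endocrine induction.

Release these batches on the usual double-positive count. That count can overstate usable progenitors when cells are patterned without BMP inhibition, because CDX2 and other intestinal genes may then be expressed within the counted population. Our cultures receive Noggin throughout stages 2–4, so that concern does not call for an extra stain here.

1. Check that viability falls within the line's normal range, since dying cells bind antibodies nonspecifically and distort percentages.
2. Gate single cells and set PDX1 and NKX6.1 boundaries with the negative control. Doublets and background can otherwise inflate the result.
3. Divide double-positive cells by all viable single cells analyzed, and compare the value with past successful batches. Those records apply because the line and recipe are the same.
4. Advance flasks within that range on schedule, so that culture age stays consistent between runs. Hold any that fall short and review their feeding and seeding records.
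5. Log C-peptide+/NKX6.1+ yield at the end as usual. This keeps the release range tied to the cells we actually need.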